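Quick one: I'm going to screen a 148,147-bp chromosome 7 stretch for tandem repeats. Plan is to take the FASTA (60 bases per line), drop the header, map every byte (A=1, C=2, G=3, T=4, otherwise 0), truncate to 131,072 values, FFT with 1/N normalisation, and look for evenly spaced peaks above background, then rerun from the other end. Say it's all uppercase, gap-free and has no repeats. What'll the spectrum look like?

The first question is whether the coding or the transform can create evenly spaced peaks. Assigning a fixed number to each base introduces no positional period, and an FFT cannot invent one. Truncation only spreads existing peaks, while the nonzero mean goes into the zero-frequency bin. The bases alone should give a noisy, broadly flat background, perhaps with a low-frequency rise from compositional variation.

However, mapping every byte also maps the line breaks. Each newline becomes a zero after 60 values averaging about 2.5, inserting a sharp dip every 61 positions, about 2,150 times in the window. A regular train of single-position dips has harmonics of equal strength across the whole spectrum.

With 1/N normalisation, each harmonic has an amplitude of roughly 2.5/61, or 0.041, and a power of 0.0017. For roughly equal base frequencies, the sequence variance is about 1.25, giving background power of 1.25/131,072, or about 0.00001 per bin. The harmonics are therefore around 180 times the mean background, falling to about 70 times when they land between bins. The largest chance peak among some 65,000 bins should reach only about 11 or 12 times background. Rerunning from the other end changes the phase of the dips but preserves their spacing, so it would appear to confirm them.

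The spectrum will show a zero-frequency amplitude near 2.5 and a strong comb of 30 peaks at multiples of 1/61, about 0.0164 cycles per position, up to the Nyquist limit. It will mimic a 61-bp tandem repeat in both runs. Windows line endings would instead give a period of 62, with stronger low harmonics that taper towards Nyquist. Strip all whitespace before mapping, confirm that exactly 148,147 values remain with no zeros, then truncate and subtract the mean. The comb should disappear.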